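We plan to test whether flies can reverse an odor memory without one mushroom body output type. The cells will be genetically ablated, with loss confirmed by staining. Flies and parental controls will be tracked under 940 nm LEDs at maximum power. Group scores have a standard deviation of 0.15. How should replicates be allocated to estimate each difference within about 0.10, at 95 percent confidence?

Model answer: A possible null at one lamp setting recalls a difficulty with graded interventions, whose effects can shrink as they strengthen. Optogenetic silencing can change behavior in dim light and fail to at full brightness, so its nulls call for lower doses with matched controls.

For that to apply, the light must control the perturbation. These cells are absent at any brightness, and the infrared merely serves the camera.

All replicates can therefore share one lighting condition. The number per genotype is roughly 2 × (1.96 × 0.15 / 0.10)², which rounds up to 18. Run about 20 groups each, interleaved across days, and report the differences with their intervals.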